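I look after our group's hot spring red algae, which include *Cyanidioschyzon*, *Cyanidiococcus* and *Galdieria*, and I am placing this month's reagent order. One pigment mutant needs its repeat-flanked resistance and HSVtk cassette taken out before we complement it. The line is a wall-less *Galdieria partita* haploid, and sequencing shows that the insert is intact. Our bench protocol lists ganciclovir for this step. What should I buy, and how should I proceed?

Order the ganciclovir. With a mixed collection it is worth checking the genus first, because a drug that eliminates HSVtk cells in one of these algae may hardly affect another. *Cyanidiococcus* is the known trouble spot: ganciclovir only slows it slightly, so floxuridine at 10 µg/mL is used there. This mutant belongs to *G. partita*, which responds to ganciclovir, and your protocol stands.

Run the treatment as written in antibiotic-free medium and purify individual survivors. Before complementing, confirm cassette loss by PCR and by restored antibiotic sensitivity.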